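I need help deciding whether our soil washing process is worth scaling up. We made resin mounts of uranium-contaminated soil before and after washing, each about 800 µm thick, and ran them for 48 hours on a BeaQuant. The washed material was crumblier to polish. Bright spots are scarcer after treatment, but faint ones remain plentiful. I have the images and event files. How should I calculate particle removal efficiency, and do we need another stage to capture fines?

Your mounts are 800 µm thick, and one polished poorly. Above roughly 100 µm, surface air pockets can create faint spots in a gas detector, probably through charge buildup and discharge. If the washed mount has more pits, its apparent fines could be voids, making the process look worse than it is. Spectra and brightness cutoffs cannot reliably settle this, and pockets follow a mount when you move it.

Start with the files you already have.

1. Extract timestamps for every spot, bright ones included. Make 24 two-hour bins, keeping the earliest, and plot the fraction of each spot's events per bin.

2. Sort the curves. Uranium particles hold steady. Pockets typically build for about 4–10 hours and then flatten, while dust and electronic discharges start strong and weaken. Artifacts can also jump irregularly.

3. Test constancy with χ² = Σ(n − m)²/m, where n is a raw bin count and m is the mean. Combine bins until m exceeds five, and use a chi-square distribution with one fewer degree of freedom than bins. Flatness with few events proves little.

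4. Overlay the spots on electron micrographs. A growing signal above a bubble or pit is very likely false. For doubtful cases, polish below 100 µm, blow off dust, and rerun. Treat both mounts alike, since polishing removes real grains too.

5. Check steady spots by elemental mapping. Do not reject one just because micro X-ray fluorescence misses it, as that technique can be much less sensitive.

6. Tabulate steady sources, probable artifacts, and unresolved spots, with each mount's thickness.

Then estimate removal as 1 − (washed density/unwashed density), using steady sources per area of exposed soil. Recalculate with unresolved spots included to see whether your decision changes. These densities cover only the top 20 µm or so, from which uranium alphas escape. The faint spots support a further stage only if they survive screening and microscopy shows that they are fine grains.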